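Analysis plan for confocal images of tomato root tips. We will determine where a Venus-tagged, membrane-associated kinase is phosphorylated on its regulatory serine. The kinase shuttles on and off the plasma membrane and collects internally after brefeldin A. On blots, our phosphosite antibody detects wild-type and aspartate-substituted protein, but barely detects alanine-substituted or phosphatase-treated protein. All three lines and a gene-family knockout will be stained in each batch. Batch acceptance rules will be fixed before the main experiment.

The antibody binds the aspartate protein, whose epitope no phosphatase can remove. That line will therefore be our detection control, and it may stain membranes that stay blank in wild type. Such blanks will not disqualify a batch, because phosphorylated kinase may be a transient internal pool, visible only when trapped.

We will score membrane and interior separately, with and without brefeldin A. Acceptance requires mimic staining that follows Venus, plus a Venus-associated internal gain in treated wild type that treated alanine and knockout roots lack. Precedent is slim, so pilot batches will test these expectations and set cutoffs.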